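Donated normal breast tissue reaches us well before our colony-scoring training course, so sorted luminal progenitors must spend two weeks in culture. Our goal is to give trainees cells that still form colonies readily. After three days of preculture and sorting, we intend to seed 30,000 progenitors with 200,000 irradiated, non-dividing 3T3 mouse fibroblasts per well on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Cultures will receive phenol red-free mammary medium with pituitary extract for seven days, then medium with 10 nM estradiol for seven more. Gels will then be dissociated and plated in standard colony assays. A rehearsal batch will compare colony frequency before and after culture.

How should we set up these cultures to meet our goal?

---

Luminal progenitors can lose colony-forming ability during extended culture, particularly when grown alone on plastic. Here they will have a laminin-rich matrix, fibroblast support and pituitary extract, which together favour survival and growth. Some will differentiate over two weeks, but the course needs only enough colonies to score. As an illustration, recovering just the original 30,000 cells with a colony frequency of 5% would still give 1,500 colonies per well, enough for many teaching plates.

The feeders outnumber the progenitors almost sevenfold, which raises the question of crowding and nutrient use. Irradiation prevents them from multiplying, however, so they cannot progressively overgrow the epithelium, and their demand on the medium is a matter of routine feeding. Their secreted factors help compensate for the reduced growth factor content of the gel. Any that survive dissociation cannot form colonies of their own. They could inflate the total cell count and lower the apparent colony frequency, but the rehearsal will carry the same dilution and so still indicate a workable plating density.

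Estradiol might seem likely to push the cells towards a mature, non-dividing state. Yet 10 nM is an ordinary concentration for mammary culture, and many luminal progenitors express little or no estrogen receptor. A week of exposure is therefore unlikely to exhaust the colony-forming pool. Omitting phenol red simply removes a weak estrogenic influence. Recovery from the gel will cost some cells, and donors will vary, but the numbers leave a generous margin, and the rehearsal measures colony formation after the whole procedure, including dissociation.

Set up the cultures as proposed, with 30,000 progenitors and 200,000 irradiated feeders on 50 µL of Matrigel, giving seven days in the mammary medium and seven with estradiol. It is likely that the trainees will receive cells that still form colonies readily, and the plan needs no change.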